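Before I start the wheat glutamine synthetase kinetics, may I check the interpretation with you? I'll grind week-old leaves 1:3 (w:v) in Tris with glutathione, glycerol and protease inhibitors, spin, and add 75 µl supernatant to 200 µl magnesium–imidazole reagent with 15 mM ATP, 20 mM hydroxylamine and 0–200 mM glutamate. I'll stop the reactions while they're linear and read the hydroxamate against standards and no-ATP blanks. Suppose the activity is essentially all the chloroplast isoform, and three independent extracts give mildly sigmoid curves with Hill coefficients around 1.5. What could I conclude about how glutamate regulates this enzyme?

With linear rates, no-ATP blanks and essentially one isoform, the curves should reflect how that enzyme responds to glutamate. A Hill coefficient of 1.5 means that going from 10% to 90% of maximum takes roughly a 19-fold rise in substrate, compared with 81-fold for a hyperbola.

Could dilution matter, given that crowding affects subunit assembly? Your leaf contents end up roughly 15-fold diluted, but equally so in every tube. To create the sigmoid shape, the enzyme would have to fall apart and then reassemble as glutamate rises. It normally remains an active oligomer even through purification, and you have magnesium and glycerol to stabilise it, so I wouldn't pursue that.

You could conclude that the chloroplast enzyme shows modest apparent positive cooperativity towards glutamate under your assay conditions. Its activity responds more sharply around half-saturation than a Michaelis–Menten enzyme's would, although the coefficient alone doesn't identify a separate regulatory site or count the interacting sites.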